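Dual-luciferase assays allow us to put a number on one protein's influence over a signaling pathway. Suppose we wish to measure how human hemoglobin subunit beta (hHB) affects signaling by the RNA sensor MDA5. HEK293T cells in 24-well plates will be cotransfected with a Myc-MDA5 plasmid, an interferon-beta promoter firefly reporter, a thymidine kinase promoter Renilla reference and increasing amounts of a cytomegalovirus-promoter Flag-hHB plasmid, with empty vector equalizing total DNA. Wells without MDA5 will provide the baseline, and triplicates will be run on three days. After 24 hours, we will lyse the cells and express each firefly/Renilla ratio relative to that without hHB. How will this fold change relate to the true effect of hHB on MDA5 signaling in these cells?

Your firefly signal reflects interferon-beta promoter activity, which depends on how much MDA5 is made as well as how actively it signals. If hHB had no effect on the pathway, could its plasmid still lower the ratio by competing with Myc-MDA5 expression? It could at high loads, and the thymidine kinase reference would not necessarily correct for that. However, an empty vector with the same CMV backbone holds both DNA and promoter dose constant. What remains is mainly the burden of making one small protein of about 16 kDa. At ordinary doses, that might cause a modest shift, but it is unlikely to produce the substantial MDA5 loss needed to mimic a severalfold effect. A Myc blot of the same lysates would help you interpret a small change.

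Hemoglobin can also absorb light, and unequal absorption of the two luciferase emissions would alter their ratio. That would require appreciable heme pigment, enough to tint the assay mixture. HEK293T cells expressing the beta chain alone make far too little, especially after dilution into lysis buffer and substrate.

Finally, a change in Renilla expression could move the ratio without any change in signaling. A spurious twofold effect would need a twofold selective change in the reference, and there is no particular reason to expect that from hHB. Your raw Renilla counts and wells without MDA5 will help reveal such a shift.

I would expect the fold change to be a reasonable measure of the direction and approximate size of hHB's effect on MDA5-driven interferon-beta promoter activity in these cells. With clear induction over baseline, inhibition should give values progressively below one, enhancement should give values above one, and no effect should leave them near one. The number describes overexpressed proteins at 24 hours and does not identify which step of the pathway is affected.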